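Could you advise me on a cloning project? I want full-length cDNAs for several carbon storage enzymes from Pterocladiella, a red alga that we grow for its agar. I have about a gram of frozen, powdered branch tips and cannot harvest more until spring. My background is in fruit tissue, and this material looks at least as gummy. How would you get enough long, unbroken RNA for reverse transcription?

Begin with an ordinary guanidine-based plant RNA column kit. Vortex 150–200 mg of still-frozen powder in lysis buffer, clear by centrifugation, add ethanol, then bind, wash and elute promptly.

Gumminess may suggest CTAB/LiCl or a kit for polysaccharide-rich plants, but either risks wasting your tips. CTAB earns its place mainly with brown algae, which are loaded with phenolics. From agar-producing reds it typically recovers a quarter as much or less, often in worse condition. That guidance rests on few species, so check yield and ribosomal bands on three portions first.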